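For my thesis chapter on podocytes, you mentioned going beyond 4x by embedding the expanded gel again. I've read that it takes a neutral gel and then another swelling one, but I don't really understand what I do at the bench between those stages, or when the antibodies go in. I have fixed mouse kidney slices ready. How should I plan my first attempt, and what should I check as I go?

I'd follow expansion revealing (ExR), which reaches about 15x and puts antibodies last.

1. Anchor, gel and heat-denature thin slices, avoiding proteinase K. Expand in water, checking for roughly 4x and uncracked glomeruli.
2. Trim a thin piece of cortex. Soak it in neutral monomer with initiators, then polymerize between coverslips, excluding air. This holds it stretched.
3. Soak that in swelling monomer and polymerize again. ExR needs no cleavage.
4. Block, then stain overnight each with primary and secondary antibodies. Podocin outlines foot processes well.
5. Expand in water until the size stabilizes.

Optionally, before steps 2 and 3, soak in 0.2% APS and 0.2% TEMED in water (2.5 hours, 37 °C), then wash twice for 30 minutes. This consumes leftover vinyl groups that bond successive gels and may make expansion less even. Compare with an untreated piece.

Measure the gel at every stage and the same glomerulus before and after. Test antibodies on a spare piece after step 1, and if glomeruli crack, denature longer before going further.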